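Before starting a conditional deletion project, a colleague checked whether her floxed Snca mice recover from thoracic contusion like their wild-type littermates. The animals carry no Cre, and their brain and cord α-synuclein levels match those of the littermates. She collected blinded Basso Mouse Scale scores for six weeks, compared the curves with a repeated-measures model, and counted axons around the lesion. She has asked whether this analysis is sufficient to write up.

Her approach is sound. Locomotor scores can mislead when α-synuclein is absent throughout life, because injury may expose weak dopamine drive and leave surviving circuits underused. That situation calls for scoring both genotypes before and 15 minutes after a D1/D5 agonist. Her mice have no Cre and express the protein normally, so that reason for a challenge is absent. She should interpret the untreated curves as usual, report the genotype difference with its confidence interval to show how large an effect remains plausible, and present the axon counts alongside it.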